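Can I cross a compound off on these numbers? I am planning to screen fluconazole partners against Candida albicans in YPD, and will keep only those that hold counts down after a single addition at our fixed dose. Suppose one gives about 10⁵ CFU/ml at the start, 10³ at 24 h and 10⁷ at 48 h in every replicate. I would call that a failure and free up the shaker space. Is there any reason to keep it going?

No, you can call it a failure. A comparison of lasting killing needs 72 h when a partner still looks successful, because low early counts can give way to growth, as happens with fluconazole plus cyclosporin A. In your example, the 48 h count is already a hundred times the inoculum. Whatever allowed that growth, the compound has failed to hold the population down at your chosen dose, and another day of plating cannot undo that. Record the dose and counts, stop those cultures, and cross it off.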